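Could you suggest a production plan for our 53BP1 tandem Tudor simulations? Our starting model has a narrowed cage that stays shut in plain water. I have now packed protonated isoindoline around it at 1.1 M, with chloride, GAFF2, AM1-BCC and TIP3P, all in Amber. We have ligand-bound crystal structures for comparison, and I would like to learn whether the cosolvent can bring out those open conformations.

Allow for a correction to keep the probes apart. Isoindolinium can π-stack in this model despite being charged, so going straight to production could leave your cage short of free probes.

1. Begin with a short run as built, since the extent of stacking is poorly established. Measure cluster sizes and ring-centre g(r), watching for stable stacks and a prominent 3.5–6 Å peak.
2. If you find them, hold a zero-charge dummy atom at the middle of each benzene ring. Use a 12–6 potential between dummies with ε = 0.0001 kcal/mol and Rmin = 12 Å, entering 6 Å as Rmin/2 in the frcmod.
3. Cancel every other dummy pairing with ParmEd's changeLJPair, or the probes will also repel water and cage residues.
4. Check that g(r) loses its peak and tends to one. Then start with ten 20 ns replicas, dropping the first 10 ns of each.
5. Run acetonitrile separately, without dummies.
6. Group frames by cage side-chain RMSD, and inspect volume and width even in rare groups. Redock your crystallographic ligands, aiming below 2 Å RMSD.

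Bear in mind that the added repulsion may stop two probes from entering the cage together.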